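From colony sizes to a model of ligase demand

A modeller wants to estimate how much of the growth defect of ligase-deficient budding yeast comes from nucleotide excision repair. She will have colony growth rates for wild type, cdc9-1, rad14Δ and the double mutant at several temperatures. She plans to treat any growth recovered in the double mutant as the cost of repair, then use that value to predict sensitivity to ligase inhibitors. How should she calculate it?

The detail that matters is that cdc9-1 still encodes a ligase, so the amount of enzyme can differ between strains.

Write growth as g(L, R), where L is the ligase level and R is 1 with repair and 0 without it. The single mutant gives g(L1, 1), and the double gives g(L2, 0). Adding and subtracting g(L1, 0) splits their difference:

Observed gain = [g(L1, 0) − g(L1, 1)] + [g(L2, 0) − g(L1, 0)].

She wants the first bracket. The second is the effect of changing the ligase level, and she can safely drop it only if L2 equals L1. Yet cdc9-1 rad14Δ is known to retain ligase at the restrictive temperature, even in independently built strains. Replication therefore cannot average that term away. Nor can she assume a simple conversion from ligase to growth, since a strain with slightly more ligase can grow worse.

The procedure follows from these terms.

1. Verify the gain by dissecting fresh tetrads, incubating for three to five days at 25°C and retesting growth. This catches wrong calls but does not measure L.
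2. Compare L1 with L2. Grow wild type, cdc9-1 and the scored doubles to mid-log phase at 25°C. Shift them for three hours to 35°C and, separately, to the rescue temperature. Immunoblot with a loading control.
3. Change R another way by deleting RAD2, avoiding RAD1 and RAD10, which also act in recombination. A real repair cost should appear again, but rad2Δ does not rescue cdc9-1.
4. Add back RAD14, because even equal ligase levels leave room for a bypass suppressor.

She should fit a repair cost only if ligase stays depleted, a second deletion rescues and add-back reverses the rescue. If ligase is retained, she should record rescue associated with restored protein and keep that gain out of her inhibitor predictions.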